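A syringe of saline seems to offer a mouse's brain little to respond to. Yet handling and puncture activate the amygdala, and tagging neurons too soon captures that activity, blurring the contrast with a painful injection. Researchers wait about five hours for it to fade. A control is most informative where its own effect is small.

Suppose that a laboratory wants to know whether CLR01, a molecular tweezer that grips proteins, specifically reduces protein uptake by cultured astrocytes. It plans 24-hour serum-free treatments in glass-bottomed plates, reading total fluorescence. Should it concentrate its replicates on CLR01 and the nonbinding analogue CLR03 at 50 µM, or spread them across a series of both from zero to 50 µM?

CLR03 is this experiment's saline injection, assumed to be uneventful. Should it injure cells, it would reduce fluorescence just as a successful inhibitor does, and CLR01 would look unimpressive. The single-dose design could not expose this. Nor is there reason to expect that waiting would help, so the thing to adjust is concentration.

Astrocytes may or may not be vulnerable, but in serum-free human fibroblasts the control is more toxic than the tweezer. CLR03 reduces 24-hour viability above 16.7 µM, while CLR01 does not up to 50 µM.

The laboratory should choose the series, adding a metabolic viability test and nuclear counts. It should judge specificity at equal doses where both compounds preserve 90% of solvent-only values, perhaps 5 and 15 µM, and compare higher tolerated CLR01 doses with solvent alone.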